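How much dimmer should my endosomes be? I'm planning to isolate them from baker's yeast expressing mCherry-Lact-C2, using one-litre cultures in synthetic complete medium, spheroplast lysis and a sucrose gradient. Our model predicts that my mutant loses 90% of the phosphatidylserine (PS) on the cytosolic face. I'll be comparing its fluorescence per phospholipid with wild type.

Best answer: That depends on how much of the overall reading belongs to the thing you're removing. Whatever else contributes sets a floor, and even complete removal won't take you below it. Cancer researchers meet this with calipers: on a fish-oil diet, a treated mouse tumour can lose many living cancer cells yet keep its size, probably because fluid and dead tissue supply the bulk.

If your endosomes have a fluorescent equivalent of that bulk, the mutant will look richer in PS than it is, and you could reject a correct model.

There is reason to suspect so. Yeast secretory vesicles give a Lact-C2 signal with no PS at all, for reasons nobody has established. It can be around two-thirds of wild type after growth in synthetic medium, and is much smaller in rich medium. The number isn't firm and may not transfer to endosomes. If it does, your 90% loss would leave about 70% of the fluorescence.

To find out, isolate endosomes from a matched cho1Δ strain, which cannot make PS, expressing the same probe. Use one medium with 1 mM ethanolamine for all three strains, and confirm comparable fractions with an endosomal marker. If cho1Δ gives a fraction b of the wild-type signal, your model predicts b + 0.1(1 − b). Subtract that background from both strains before quoting a percentage loss.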